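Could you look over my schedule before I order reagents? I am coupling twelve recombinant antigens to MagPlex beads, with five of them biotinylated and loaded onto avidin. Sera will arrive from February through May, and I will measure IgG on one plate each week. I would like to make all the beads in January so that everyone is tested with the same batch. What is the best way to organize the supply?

Most people would refrigerate the batch, but weeks at 4°C can push individual signals up or down, especially for biotinylated antigens, which defeats a plate-wide correction. Instead, split each region into one-plate aliquots in ordinary storage buffer and freeze them at −80°C right after blocking. Thaw one set weekly and never refreeze it. After the first 24 hours, confirm that frozen and refrigerated beads give matching serum titrations, and couple any failing antigen fresh. Evidence for the six-month frozen limit is thin, so follow each antigen with control serum on every plate.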